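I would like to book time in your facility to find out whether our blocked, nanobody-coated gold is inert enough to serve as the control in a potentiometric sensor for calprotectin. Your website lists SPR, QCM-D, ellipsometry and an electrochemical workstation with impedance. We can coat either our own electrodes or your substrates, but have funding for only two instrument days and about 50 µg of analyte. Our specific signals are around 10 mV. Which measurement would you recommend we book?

Book the electrochemical workstation and measure open-circuit potential on your own electrodes. Your control needs to hold a steady voltage, and the other instruments measure adsorbed material, which doesn't reliably predict that. Protein can shift a blocked nanobody surface's potential even when it rinses away, while a substantial layer may hardly move it.

I'd use the first day as follows.

1. Bring at least four control and three sensing electrodes from one batch, plus spares and your usual reference electrode. Exchange the calprotectin into the blank buffer and match calcium throughout, since it affects both oligomerisation and surface potential.
2. Equilibrate for an hour, then run three or four mock incubations to measure drift and rinsing scatter. Use your normal reading buffer and a fixed reading delay.
3. Apply 1, 10 and 100 nM calprotectin, or your intended range, for 20 minutes each, rinsing before reading. At 100 µL per incubation and 24 kDa per heterodimer, seven electrodes need only about 2 µg. Stagger them if you have only one channel.
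4. Challenge fresh control and sensing electrodes with an unrelated protein and your sample matrix, ideally depleted of calprotectin. Watch the first exposure particularly, as it can cause a step that buffer blanks never reveal. Plot each electrode separately, since subtraction can turn that step into apparent signal.

I'd accept the control if its shifts and scatter stay within about 1 mV while the sensing electrodes give their usual 10 mV. If it passes, spend day two repeating with an independent batch. If it fails, store fresh blocked electrodes of both kinds overnight at 4 °C in 10 nM lysozyme in 1× PBS, which can suppress these shifts. It may not suit your surface or analyte, so on day two rinse them and repeat the blanks and challenges, checking that the calprotectin response survives. Compare with another blocker and a short oligo(ethylene glycol) thiol backfill. Impedance can help reveal a leaky coating, but run it last, because ferri/ferrocyanide can alter the surface.

SPR is the better second day only if you need to know whether calprotectin is sticking, and QCM-D if you suspect the layer is swelling or shedding. Both require coating the instrument's own substrates and usually use more analyte. I'd skip ellipsometry.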